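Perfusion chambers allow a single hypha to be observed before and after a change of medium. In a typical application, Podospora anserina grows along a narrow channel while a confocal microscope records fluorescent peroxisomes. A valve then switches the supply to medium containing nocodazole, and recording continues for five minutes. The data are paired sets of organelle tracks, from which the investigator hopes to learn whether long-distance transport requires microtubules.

Rapid delivery does not guarantee rapid depolymerization. A conventional yeast dose of about 50 µM may leave bundles intact throughout the recording, and transport along them would be misread as microtubule-independent. On slides, Podospora retains bundles at concentrations as high as 175 µM and requires about 350 µM for prompt, nearly complete loss. The reason is unknown and findings differ among laboratories, so the dose must be checked in the chamber itself.

Begin with a 33 mM stock in DMSO. The final solvent percentage equals 100 times the working concentration divided by the stock concentration, or about 1.1% at 0.35 mM. Perfuse separate chambers of a fluorescent tubulin strain with an approximately doubling series from 30 to 350 µM, using the intended flow rate. Inspect each fresh dilution for crystals, which lower the dissolved dose and can block channels.

Adopt the lowest concentration that eliminates bundles before the scoring interval starts, and record tubulin alongside the peroxisomes. Include a switch to matched DMSO, and finish with drug-free medium to test whether any arrest is reversible.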